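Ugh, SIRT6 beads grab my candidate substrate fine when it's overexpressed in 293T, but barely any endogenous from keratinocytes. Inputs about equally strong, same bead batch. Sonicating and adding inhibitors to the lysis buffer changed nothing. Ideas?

My best bet is that the keratinocyte substrate is already deacylated at harvest and binds poorly, whereas overexpression may outrun deacylation in 293T. Comparable inputs and the same beads argue against abundance or bait, and inhibitors added at lysis only preserve modifications that were already there. That assumes you compared inputs with the same antibody, exposure and fraction loaded, so check that first.

In order, I'd consider these causes:

- The endogenous protein lacks a modification needed for binding. Treat live cells with 10 mM nicotinamide for 24 hours, checking viability, or knock down SIRT6. You can add 1 µM TSA for the last four to six hours. To check that acylation rose, immunoprecipitate the substrate from a parallel sample lysed with both inhibitors and probe for several acyl groups, since acetylation may barely change. If the pathway has a known trigger, such as DNA damage or calcium-induced differentiation, try that too.
- Its binding surface is covered by a partner, whereas overexpression leaves plenty free. Sonication won't necessarily break that complex. Treat with Benzonase and magnesium, extract in 400 mM NaCl, then dilute to 150 mM and spin before binding.
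- The proteins differ. Keratinocytes may express another isoform, or the tag may contribute to binding. Compare sizes, confirm the endogenous band by siRNA, and test an untagged construct of the keratinocyte isoform.
- Something in 293T lysate bridges the interaction. SIRT6 binds DNA and nucleosomes well, so check that your positive result survives Benzonase or 50 µg/ml ethidium bromide.

The quickest way to sort these out is one pull-down comparing untreated, inhibitor-pretreated and high-salt keratinocyte extracts, alongside your 293T positive with and without nuclease. Leave out NAD+ and compare each with its own input, as treatment may change abundance. Add a mixture of the transfected 293T and keratinocyte lysates. If the tagged protein still binds and the endogenous doesn't, the difference lies in the protein or its complex. If both fail, something in the keratinocyte lysate is competing or damaging the bait.

If nothing helps, crosslink cells with 1 mM DSP for 30 minutes and try a co-IP. Real substrates often bind only fleetingly, so increased acylation after SIRT6 loss, reversed by wild type but not H133Y, would be stronger evidence anyway. Nicotinamide inhibits sirtuins broadly, so even if it rescues binding, proof takes a direct deacylation assay.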